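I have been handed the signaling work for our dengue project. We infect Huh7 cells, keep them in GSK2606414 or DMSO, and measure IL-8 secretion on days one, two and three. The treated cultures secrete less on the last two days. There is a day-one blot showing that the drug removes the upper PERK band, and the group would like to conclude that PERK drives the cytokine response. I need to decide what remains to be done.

That conclusion assumes the other ER stress sensors are undisturbed on days two and three. In Zika-infected A549 cells, this compound spares IRE1α phosphorylation at 24 hours but partly lowers it at 48 and 72. The evidence is narrow, so I must establish direction and timing for dengue myself.

I will collect mock and infected lysates, with and without drug, on all three days, plus thapsigargin controls treated both ways. Every set gets PERK, phospho-IRE1α, total IRE1α and a loading control. ATF4 and spliced XBP1 cannot substitute, since they can fade while the sensors remain phosphorylated.

Taking R as phosphorylated over total protein, I will calculate each day's percent inhibition as 100 × (1 − R with drug / R with DMSO). I need at least three independent infections, a paired test on log ratios and a separate look at the totals.

If IRE1α moves, I will titrate on that day and read both sensors. Should no dose separate them, I will report both as affected and test IL-8 after PERK depletion.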